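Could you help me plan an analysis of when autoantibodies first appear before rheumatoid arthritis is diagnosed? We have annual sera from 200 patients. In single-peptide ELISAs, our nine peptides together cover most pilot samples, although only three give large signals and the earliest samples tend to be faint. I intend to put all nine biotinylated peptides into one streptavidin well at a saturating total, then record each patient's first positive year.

Validate that well first, because it could make onset look late. Mixing generally pushes a sample below its strongest single-peptide reading, probably because antibodies lose their second grip. Abundant antigen is no guarantee against this, and your faint early samples are the most vulnerable.

1. Begin with your three strong peptides, each at one third of the total.
2. Assay this trio alongside all nine individual peptides, using the same early sera and detection chemistry. Experience with small mixtures is inconsistent across labs, but even three on streptavidin can lose roughly a quarter of positives.
3. Remove each sample's no-peptide background, and give every mixture its own threshold from healthy controls.
4. Estimate retention in faint samples as mixed signal over best individual signal. Flag visits whose best signal falls below threshold divided by retention.
5. Accept further peptides only when positives gained outnumber positives lost at the same specificity.
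6. Verify the result in other patients against individual wells and your best peptide.

If first positive dates still slip, determine onset with separate wells.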